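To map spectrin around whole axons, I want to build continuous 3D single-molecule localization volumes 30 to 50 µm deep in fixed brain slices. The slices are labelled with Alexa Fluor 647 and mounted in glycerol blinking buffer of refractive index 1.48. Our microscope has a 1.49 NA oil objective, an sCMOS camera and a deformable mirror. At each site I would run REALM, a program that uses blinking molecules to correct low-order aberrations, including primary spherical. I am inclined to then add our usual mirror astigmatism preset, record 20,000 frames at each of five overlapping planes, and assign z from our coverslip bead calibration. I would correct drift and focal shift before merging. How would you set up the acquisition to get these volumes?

The glycerol buffer brings you close to the oil's index of about 1.518, but the remaining 0.038 accumulates with depth. Over 50 µm it gives 1.9 µm of path difference on axis, about 2.5 µm at NA 1.0 and over 5 µm at NA 1.4. Refocusing and REALM's primary spherical correction remove most of that variation. However, the curve steepens sharply towards the pupil edge, leaving higher-order spherical aberration that those modes cannot cancel.

Even a few percent of several micrometres is around a hundred nanometres, comparable to a typical astigmatism preset. The outer rays also contribute heavily to axial encoding. Spots could therefore look respectably sharp while their ellipticity changes less with z than it did at the coverslip. Your bead curve would then compress or distort each slab, leaving gaps or mismatched overlaps. A focal shift correction repositions the slabs but cannot restore missing axial information.

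Changes in aberration between planes matter much less. Five overlapping planes span only two or three micrometres, a small fraction of the total depth, so one correction per site should serve. Drift is also manageable with your planned correction and the shared structure in the overlaps. Bleaching deserves more attention, because the laser excites neighbouring planes too. Recorded sequentially, your last plane would endure 80,000 frames of illumination before its turn.

I would keep REALM and the five planes, with two changes. First, set the astigmatism and calibrate z at working depth. Step through sparse beads embedded 30 to 50 µm deep in a similarly mounted slice after correction, increase the amplitude until z is unambiguous across each slab, and use that calibration and its usable range to space the planes. Second, cycle through the planes in blocks of about a thousand frames. I am fairly confident that the coverslip settings would distort your volumes, although only the deep beads will tell you by how much.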